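In routinely fixed sections of day 11.5 mouse embryos, the pericentric marks H3K9me3 and H4K20me3 fade or vanish from primordial germ cells, while somatic neighbours stain normally. This looks like erasure, but both marks are still present, at lower levels than in somatic cells. Normal somatic staining therefore cannot validate a negative result in germ cells.

The apparent complete loss comes from sample preparation, and extra fixation after sectioning preserves the signal. Why is unsettled. Germ cell chromatin may make the epitopes less available, or a less sensitive preparation may simply miss marks that are already weaker.

Fix the dissected tissue first; three hours in ice-cold 4% paraformaldehyde works at this stage. Use cryosections for H3K9me3, for which paraffin is reportedly unreliable. Paraffin works for H4K20me3, with heat retrieval in citrate, but retrieval alone does not prevent the false loss.

After removing the embedding medium, post-fix the sections on the slide for 30 minutes at 37 °C. This retains both marks where 10 minutes at room temperature does not. The longer time and the warmth go together, as a working combination rather than an optimum. Give a neighbouring section the short post-fix, co-stain both for a germ cell marker such as OCT4, and image them identically. If pericentric signal appears only after extended fixation, its absence was an artefact.

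Confirm differences in nuclear spreads, which give more consistent results. Dissociate fresh tissue and dry the cells gradually on slides covered with fixative containing Triton X-100. Compare mean intensities in the DAPI-dense regions of germ and somatic nuclei, and expect both marks to be reduced but present there. Germ cell DAPI foci are smaller and fainter even when they carry the marks, so that appearance does not establish loss either.

Neither mark needs extended fixation to be seen at day 10.5. At day 13.5, routine fixation shows H3K9me3 again, but misses H4K20me3 in some germ cells and largely misses pericentric HP1β. Extended fixation reveals both, but does not rescue every target: HP1α stays undetectable in some day 11.5 germ cells, although spreads reveal it. Spreads may themselves distort the levels of non-histone proteins, so treat those intensities cautiously. Whether the same false loss affects other tissues, species or histone marks isn't established, so compare preparations there too.

If either extended fixation or spreads reveal the mark, report it as present, and as reduced if your measurements show that. If neither does and somatic cells stain well, loss is more likely, though staining alone cannot prove it.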